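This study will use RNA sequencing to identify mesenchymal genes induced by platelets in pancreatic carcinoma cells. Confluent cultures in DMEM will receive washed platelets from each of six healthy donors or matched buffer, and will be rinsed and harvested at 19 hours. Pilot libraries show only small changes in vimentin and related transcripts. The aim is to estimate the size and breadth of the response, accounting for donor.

We will fix an EGTA concentration by titration before preparing further libraries. The roughly 1.8 mM calcium in DMEM probably lets platelets activate before they arrive at the cells, and deeper sequencing cannot recover induction that never occurred.

Calibration wells will receive 0, 1, 1.5, 2, 2.5 or 3.5 mM EGTA, followed at once by platelets (2 × 10⁷/mL), buffer or TGF-β (20 ng/mL). We anticipate an optimum near calcium equivalence, around 2 mM, with induction at risk above about 3 mM. Because the supporting evidence is slight and early activation has not been shown directly, our own vimentin qPCR will decide. The selected concentration must maximize platelet-induced expression without shifting baseline, TGF-β induction or attachment. If none improves on zero, EGTA will be omitted.

The primary contrast will compare platelets with buffer at the same EGTA concentration, paired by donor. The gain from chelation will be reported separately from the calibration wells. Baseline abundance will accompany every fold change, junction genes will be interpreted cautiously, and any change of medium will require recalibration.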